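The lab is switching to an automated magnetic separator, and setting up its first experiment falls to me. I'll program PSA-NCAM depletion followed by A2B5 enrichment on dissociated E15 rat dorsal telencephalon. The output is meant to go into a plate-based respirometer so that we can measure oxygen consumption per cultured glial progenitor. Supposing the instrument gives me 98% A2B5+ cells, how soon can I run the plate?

I need to think about what that 98% would mean. It would show that the machine captures A2B5 well, but in this part of the rat brain some neurons have A2B5 too. Automation uses the same antibodies as a hand-run column and collects the same cell types. I should expect something like three quarters of the output to be βIII-tubulin+, so an immediate run would measure a mostly neuronal population. A second enrichment cycle would just recapture those neurons.

What I need is selection in the dish. I'll coat flasks with fibronectin/laminin and make up DMEM-F12 with Bottenstein–Sato additives and 10 ng/mL bFGF. The cells get seven days in that, including two passages, which lowers neurons beyond detection by staining. PDGF-AA stays in the freezer, since using it in place of bFGF would sustain them.

At the end I'll stain a spare well, expecting A2B5, nestin and Sox2 but no βIII-tubulin, and then seed the assay plate from that culture. I'm reserving the respirometer for day eight after the sort.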